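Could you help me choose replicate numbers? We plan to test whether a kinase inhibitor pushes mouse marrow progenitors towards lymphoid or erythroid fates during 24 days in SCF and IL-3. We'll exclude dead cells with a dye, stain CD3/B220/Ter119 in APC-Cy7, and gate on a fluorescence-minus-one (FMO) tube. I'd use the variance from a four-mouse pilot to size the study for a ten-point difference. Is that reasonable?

The usual worry in an old culture is sticky dead cells, but your dye takes care of those. I'd look instead at the reference tube, which lacks the entire reagent when you care about only one thing it does. Whatever comes from simply having such material present then gets counted as specific.

Fly researchers meet this when an overexpressed protein shifts activity between day and night relative to flies making no extra protein. Unrelated proteins can do likewise, possibly through the burden of production, and more flies won't expose the mistake.

Your extra protein is antibody. Your pilot would measure variation in stickiness along with differentiation, and an inhibitor that merely changed the mix of sticky cells could seem to change lymphoid or erythroid output.

By day 24, mast cells can dominate these cultures. They bind antibodies nonspecifically, even with Fc block, making a broad, dim population above the FMO boundary. So fix the gate before the pilot. For both inhibitor and vehicle, add a complete panel in which the lineage antibodies are swapped for controls matched in isotype, fluorochrome and concentration. Preincubate all tubes with heparin and Fc block to suppress the binding. Set each boundary above its isotype tube's dim population, and calculate your replicates from those percentages.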